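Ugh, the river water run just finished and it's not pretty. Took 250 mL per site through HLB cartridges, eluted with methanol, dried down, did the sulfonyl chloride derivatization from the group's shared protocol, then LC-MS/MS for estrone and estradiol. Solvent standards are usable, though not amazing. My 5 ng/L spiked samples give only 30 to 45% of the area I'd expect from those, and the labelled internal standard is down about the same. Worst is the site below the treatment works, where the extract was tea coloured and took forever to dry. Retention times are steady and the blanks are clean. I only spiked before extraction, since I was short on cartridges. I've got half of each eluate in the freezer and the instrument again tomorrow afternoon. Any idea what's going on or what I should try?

My best bet is ion suppression from co-extracted organic matter, with poor derivatization a close second. Since the labelled standard fell by about the same amount, your ratios may still be valid, so check whether the spikes calculate to roughly 70 to 120% after subtracting native levels.

1. Suppression fits the tea coloured extract. Cleanup or dilution should help, as will diverting the early eluting salts to waste.
2. Matrix can consume reagent or lower the pH, and the slow drying suggests leftover water. Dry fully and use fresh reagent. If it's dansyl chloride, typical conditions are equal volumes of 1 mg/mL in acetone and 0.1 M carbonate buffer at pH 10.5, for 5 to 10 minutes at 60 °C.
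3. Extraction loss is less likely, as HLB retains these estrogens well at 250 mL. If it is responsible, load more slowly and elute with more methanol.

You can separate these tomorrow without more cartridges. Take three small, equal portions of the worst eluate. Spike one before derivatization, spike another afterwards with the same amount of already derivatized standard, and leave the third unspiked. Add enough to swamp the native signal, match the final volumes, subtract the unspiked areas and compare with an equivalent solvent standard.

If both spikes are equally low, it's suppression. If the earlier spike is clearly lower, derivatization is contributing. If both are normal, the loss came during extraction or the original dry-down. For a quicker first look, dilute an existing vial fivefold. A signal that falls much less than fivefold indicates suppression.

Keep the remaining eluate until you know. For either matrix problem, try extracting the derivatized mixture into hexane, drying and reconstituting, checking recovery on a standard first. If that isn't enough, use Florisil or aminopropyl cleanup before derivatization. On your next extraction, wash the HLB with 5% methanol, then 5% methanol containing 2% ammonium hydroxide to remove humics, and dry it thoroughly before eluting.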